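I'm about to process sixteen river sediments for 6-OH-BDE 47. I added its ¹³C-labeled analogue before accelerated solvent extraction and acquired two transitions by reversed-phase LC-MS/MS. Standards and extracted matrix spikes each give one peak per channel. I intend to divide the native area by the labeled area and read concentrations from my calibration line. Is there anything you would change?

Your plan is sound. Extra integration is needed for 6'-OH-BDE 100, whose native and labeled forms partly become an earlier-eluting OH-pentaBDE, especially during accelerated solvent extraction. You are measuring a different congener, and your extracted spikes show no companion peak, so there is nothing to add.

Integrate the single native peak that coelutes with the label, check its confirmation transition, and take the usual area ratio. Convert that through your calibration line, multiply by the nanograms of label added, and divide by dry mass. Leave neighboring peaks out and report recoveries normally.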